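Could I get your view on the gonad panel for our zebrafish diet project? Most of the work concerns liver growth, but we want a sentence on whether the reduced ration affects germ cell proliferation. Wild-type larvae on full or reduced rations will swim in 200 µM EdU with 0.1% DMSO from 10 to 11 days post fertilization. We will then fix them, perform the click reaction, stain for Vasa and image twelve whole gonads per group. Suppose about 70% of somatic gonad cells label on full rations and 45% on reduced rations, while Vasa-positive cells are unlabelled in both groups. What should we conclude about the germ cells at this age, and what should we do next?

The somatic labelling looks like an ideal internal control, and it does settle several things. EdU entered the larvae and reached the gonad, the click reaction worked, and the difference between 70% and 45% suggests that ration affects somatic proliferation. Poor reagent penetration is an unconvincing explanation for blank germ cells in so small an organ, and twelve whole gonads per group make unlucky sampling unlikely. Both groups received the same DMSO.

However, the control and the cells of interest belong to lineages that separated in the early embryo. Labelling requires each cell to import EdU, phosphorylate it and use it in competition with its own thymidine nucleotides. Germ cells could differ from their neighbours at any of those steps, or could stall on exposure to the analogue. Such a fault would affect both diets equally and leave the somatic control looking excellent. Nothing in this panel shows that a replicating germ cell can be labelled under these conditions.

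True quiescence is the competing reading, but it fits the age poorly. Zebrafish germ cells are generally expanding in number during the second week, so a full day of exposure should catch some in S phase, especially in well-fed larvae. Meiotic entry would not readily explain the blank, since it too is preceded by DNA replication. Slow development could delay expansion, but that cannot be assumed from the same negative stain. In any case, zero against zero cannot reveal a reduction, and more EdU would still rely on the doubtful pathway.

Treat germ cell proliferation as unresolved, and claim neither quiescence nor an absence of diet effect. I think failure to label is the likelier explanation, although it is unproven and labs have had mixed results labelling these cells with EdU. Next, stain EdU-free larvae from both rations for Vasa and phospho-histone H3 at 10 and 12 days, scoring mitotic and total germ cells per gonad, and base your sentence on those measurements.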